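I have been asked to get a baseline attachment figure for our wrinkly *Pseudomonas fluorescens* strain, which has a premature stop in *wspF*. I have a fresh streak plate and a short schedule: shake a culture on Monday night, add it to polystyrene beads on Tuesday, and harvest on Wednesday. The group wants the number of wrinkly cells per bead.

I cannot assume that Wednesday's colonies will all be wrinkly. Smooth variants, probably suppressors spared the cost of matrix, can spread that quickly, and beads carry them too. I should allow for roughly a third being smooth, although the evidence is thin and I need my own figure. I will disperse and plate both Tuesday's inoculum and Wednesday's harvest, then calculate smooth / (smooth + wrinkly) for each to see when any shift happened. Only wrinkly colonies will go into the wrinkly count, with the total reported alongside.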